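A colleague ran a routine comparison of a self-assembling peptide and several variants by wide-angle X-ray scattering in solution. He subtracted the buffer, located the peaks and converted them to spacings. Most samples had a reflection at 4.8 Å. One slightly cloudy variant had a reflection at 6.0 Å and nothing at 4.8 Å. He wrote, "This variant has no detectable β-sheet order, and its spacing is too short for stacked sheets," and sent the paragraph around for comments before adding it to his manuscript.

The data reduction is fine, but neither half of that sentence should stay. Readers will take the first half to mean that the sheets are gone, yet β-sheet fibrils can scatter without a 4.8 Å reflection. An oblique arrangement could remove the peak while leaving neighboring strands just as close. The second half treats 8–12 Å as a strict limit, although sheets can stack more tightly, as in alanine-rich peptides.

For now, he should write, "The variant shows different packing, possibly reflecting sheet stacking, and β-sheets are not excluded."

To settle it, he needs an amide I infrared spectrum in D₂O, free of trifluoroacetate, with the concentration, acidity, counterion and age used for scattering. He should also look for fibrils by cryo-electron microscopy and small-angle scattering. Fibrils together with a strong, narrow band near 1620 cm⁻¹ would justify "differently packed β-sheets." Without that band, he should consider other conformations.

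Even with a positive result, he should call the 6.0 Å assignment tentative. It rests on analogy with a few peptide families, and testing it takes diffraction from aligned samples.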